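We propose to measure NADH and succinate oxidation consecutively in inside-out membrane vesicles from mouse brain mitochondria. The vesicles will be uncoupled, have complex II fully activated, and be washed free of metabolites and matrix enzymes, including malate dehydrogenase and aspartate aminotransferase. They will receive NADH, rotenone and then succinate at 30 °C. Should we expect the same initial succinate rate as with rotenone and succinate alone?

Review. Readers may object that NADH cannot cross the inner membrane, but inside-out vesicles expose its binding site to the buffer.

More relevant is that two assays share one solution, where products of the first could inhibit the second. In intact brain mitochondria, prior α-ketoglutarate and malate depress succinate respiration despite rotenone, probably through oxaloacetate, which is why those comparisons call for glutamate.

That process needs precursors and enzymes to convert them. You add neither malate nor α-ketoglutarate, and the enzymes that make oxaloacetate will be gone. Your first stage yields only NAD⁺ and water, so glutamate would have nothing to remove.

Expect essentially matching rates, and proceed as written. Record NADH oxidation, stop it with rotenone, add saturating succinate and take the initial linear slope.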